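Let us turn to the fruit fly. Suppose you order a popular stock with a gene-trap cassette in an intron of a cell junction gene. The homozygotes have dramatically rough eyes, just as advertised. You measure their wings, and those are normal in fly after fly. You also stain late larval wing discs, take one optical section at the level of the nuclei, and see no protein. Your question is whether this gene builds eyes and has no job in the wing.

You cannot tell yet. The coding exons are still there, and splicing around the cassette may make enough protein for a wing but too little for an eye. Counting more flies will not reveal that. So delete the coding sequence in the germline, verify protein loss on a western blot, and compare both organs with the trap at matched age and background. Some traps pass this test. Then revisit your blank stain using a tagged allele, at several stages and through the full cell depth, because junctions can lie outside the plane you imaged.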